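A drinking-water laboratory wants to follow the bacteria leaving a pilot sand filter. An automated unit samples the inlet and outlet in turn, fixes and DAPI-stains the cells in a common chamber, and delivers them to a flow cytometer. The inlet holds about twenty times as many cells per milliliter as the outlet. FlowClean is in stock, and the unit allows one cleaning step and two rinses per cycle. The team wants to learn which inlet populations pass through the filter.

**Question 1. How should the unit be washed, and why?**

Use one part FlowClean in 99 parts ultrapure water, such as 20 mL in 1,980 mL. Send it through every port, chamber and tube that contacts sample, plus the syringe and cytometer connection, after each measurement. Follow with two ultrapure water rinses of that whole path.

Although the product is sold ready to use, full strength offers little more cell removal than water. Both full strength and 10% can also change DAPI fingerprints, imitating a change in the community. Its protease and detergent probably linger in droplets and work on the next sample as it incubates.

**Question 2. How can the team tell whether the wash suits these bacteria?**

The recipe rests on narrow evidence, and weaker solutions or extra rinses remain untested, so a local check is needed. Start the unit three to four hours early to let counts settle. Run about ten alternating pairs of sample at working density and ultrapure water through the entire staining sequence, testing isolates separately if available. Then calculate:

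Carryover (%) = 100 × blank cell concentration / preceding sample cell concentration.

Next, compare DAPI versus forward-scatter plots against manual preparation and water-only washing, because a wash can give low blanks and still damage cells. Keep the weakest solution that gives nearly minimal carryover with patterns inside replicate variation. For stability checks, use pre-fixed cells, since live ones drift in buffer. Long stirring can split even fixed clumps, raising counts and lowering scatter. Routine cytometer maintenance continues as usual.

**Question 3. An inlet population appears at the outlet at 2% of its inlet concentration. Did it cross the filter?**

This reading cannot tell us. Even the recommended wash leaves roughly 1–4% carryover, and 0.1% is unrealistic. With an inlet twenty times denser, that could be a large share of the outlet count. An outlet sample stained by hand in a fresh tube, and measured after a clean blank, would show whether the population is really there.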